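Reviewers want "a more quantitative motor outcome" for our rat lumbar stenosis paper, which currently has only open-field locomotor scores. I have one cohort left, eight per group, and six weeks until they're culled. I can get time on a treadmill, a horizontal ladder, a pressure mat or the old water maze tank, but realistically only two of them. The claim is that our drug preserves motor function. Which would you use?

I'd use the treadmill and the tank. The treadmill measures walking capacity, the main clinical problem in lumbar stenosis, but pain relief alone can improve it. Swimming unloads the paws, so it should depend less on pain.

1. Make endpoint treadmill distance to failure the primary outcome. Familiarize the rats over three to five days, then start at about 10 m/min and add 5 m/min every three minutes, easing the ramp if they're badly impaired. Define failure beforehand, such as a third stay of five seconds at the rear, and keep the encouragement identical.
2. Film swims at 25 to 30°C and calculate speed from continuous stretches without wall contact. Swimming is less established in stenosis, so check that it detects a deficit against shams if you have them.

Train in week five and test in week six on separate days, since repeated exercise may act as therapy. If surgery is still ahead, get baselines first. Score blind, with the rat as the experimental unit. Eight per group will only detect large effects reliably, so report confidence intervals.

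Add von Frey tests every two weeks if you can. Longer runs with less sensitivity but no faster swimming could be just analgesia. Collect nerve roots and hindlimb muscles at the cull to support "preserves."

If they can't swim safely, use the ladder for paw placement: train on regular rungs, test on changing 1 to 3 cm spacing, and count hindlimb errors per step over five filmed crossings. The pressure mat suits one-sided deficits or poor weight support, but guarding a painful limb can mimic weakness.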